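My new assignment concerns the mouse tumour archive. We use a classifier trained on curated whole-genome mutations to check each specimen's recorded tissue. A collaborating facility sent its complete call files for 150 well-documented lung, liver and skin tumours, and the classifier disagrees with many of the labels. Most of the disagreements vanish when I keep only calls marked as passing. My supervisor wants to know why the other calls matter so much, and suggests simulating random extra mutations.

Random additions would assume that the errors are diffuse, and I have not established that. They could leave the tissue patterns readable and miss the real effect. If one false substitution keeps appearing in the same context, it could bias every mouse alike and explain most of the loss. I should test that first.

I will reserve a third of the tumours. In the rest, I will build 96-class spectra for failed and passing calls and set them beside training spectra from the same tissue. A class inflated in lung, liver and skin together is my best suspect, particularly if it sits in single-base runs.

Next I will strip out each suspect separately, using the flags to protect real mutations, and rescore without retraining. Its share is the accuracy it restores divided by the accuracy that complete filtering restores. In the reserved mice, the leader must outperform removing the same number of other failed calls. If none stands out, I will remove classes cumulatively.

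One artefact can explain around four-fifths in human data, but that rests on little evidence and mice may differ. The actual archive checks will use fully filtered calls.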